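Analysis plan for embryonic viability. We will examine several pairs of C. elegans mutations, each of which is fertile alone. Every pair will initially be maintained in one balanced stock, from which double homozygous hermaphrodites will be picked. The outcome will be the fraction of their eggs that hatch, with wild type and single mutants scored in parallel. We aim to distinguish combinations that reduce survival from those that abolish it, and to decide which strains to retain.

Hatching in a double mutant can depend on the stock its mother came from, even when she has not inherited the balancer. The mus-81; him-6 and slx-1; him-6 combinations produce no viable progeny from nT1 stocks, but about 15–20% hatching from hT2 stocks. We are inclined to blame nT1 itself, though the stocks also keep different repair mutations homozygous and may differ in background. Whether our pairs are affected has to be settled individually, and larger samples from a single stock cannot settle it.

We will proceed as follows.

1. For each mother, we will record the source stock, its balancer and which mutation it keeps homozygous. We will score first-generation homozygotes and calculate hatched eggs divided by eggs laid across the whole brood.
2. Any pair giving zero will be derived a second time, whichever balancer was used. We will outcross it, allow balancer-free heterozygotes to self, and identify double homozygous offspring by genotyping. This step carries the most weight in the classification.
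3. Where rebuilding needs a balancer, we will first try a different one, such as hT2 when it covers one of the loci.
4. We will score about ten whole broods from the rebuilt animals at the same time as broods from the original stock, under the same conditions.
5. Hatchlings will be followed to adulthood and tested for fertility. Lines that breed will be carried for several generations to confirm that they can be maintained.
6. Rates will be reported separately for each derivation. Pooling would hide a disagreement, and a rate obtained through one balancer need not match that obtained without any.

A pair with a zero from only one route will be listed as giving no viable progeny from that named stock. We will classify a pair as completely lethal when both routes give zero, and retain any rebuilt line that breeds for subsequent experiments.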